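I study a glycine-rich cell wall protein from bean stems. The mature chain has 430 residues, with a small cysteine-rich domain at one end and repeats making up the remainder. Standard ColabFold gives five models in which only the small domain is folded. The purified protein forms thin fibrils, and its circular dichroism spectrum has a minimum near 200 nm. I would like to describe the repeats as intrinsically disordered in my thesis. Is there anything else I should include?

Neither observation yet establishes disorder. Polyglycine-II and polyproline-II conformations can resemble it in circular dichroism. More importantly, ColabFold's default MMseqs2 search may have aligned your small domain while supplying almost nothing for the repeats. All five models could then show coil for the same artificial reason.

Start by plotting how many sequences have a non-gap entry at each residue. If the repeats are already deeply covered, another search is unlikely to help much. If they are nearly bare, rerun with Jackhmmer before writing that section. It can increase the number of sequences a hundredfold or more, sometimes enough for a consistent fold to emerge.

Your chain is below the roughly 1,000-residue size at which I would divide it, so submit it whole and unmasked. Search UniRef90, small BFD and MGnify and put the hits into one alignment. Initially keep those covering at least 50% of the query at 20% identity or better. These cutoffs have not been optimised, and you should loosen coverage if relatives of the cysteine-rich domain drop out. Plot depth again to make sure the improvement lies in the repeats.

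Request five models and eight ensemble passes, which resample the alignment and are set separately from recycles. Finish with Amber relaxation. Repeat the prediction independently and look for the same overall topology. Your thesis should show both searches, with depth and pLDDT for each region, and say explicitly if folding appears only with the deeper alignment.

A topology that keeps returning merits discussion even with pLDDT close to 50, but its fine details do not. AlphaFold2 sometimes invents repeat solenoids, the extra sequences may be unrelated, and there is little evidence on how well this approach transfers between proteins. Test any candidate against the fibrils themselves, comparing its width with electron micrographs and its calculated diffraction or chemical shifts with measurements. Disorder may still prove to be the right description.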